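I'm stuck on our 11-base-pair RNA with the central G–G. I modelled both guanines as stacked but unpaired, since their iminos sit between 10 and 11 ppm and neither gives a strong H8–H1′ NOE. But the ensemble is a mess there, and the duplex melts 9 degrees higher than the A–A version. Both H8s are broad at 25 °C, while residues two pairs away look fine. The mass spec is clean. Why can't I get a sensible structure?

Your guanines probably form a Hoogsteen pair, with one syn and one anti, and swap roles. That would explain the extra stability and the local broadening. Exchange can weaken the strong H8–H1′ NOE expected from a syn base, and your iminos fit one bonded to a carbonyl and one exposed. Restraints averaged over both arrangements won't fit a single structure.

Run 1D spectra from about 2 to 45 °C, staying below the melt. Cooling may split each H8 into two signals, while warming should sharpen the average. If they split, record a 50 to 80 ms NOESY and look for the syn NOE, then use ROESY to identify exchange peaks, which share the diagonal's sign.

To test the pairing, substitute N1-methylguanosine at one position, using a non-self-complementary duplex. The methyl blocks imino donation, trapping that base syn (8-bromoguanosine also favours syn). Look for a strong H8–H1′ NOE and, by HSQC, a C8 roughly 4 ppm downfield of anti values. The syn imino should vanish while the others barely move, or you may have imposed a new structure.

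Calculate syn/anti and anti/syn separately, with chi around 60 ± 30° for syn and −160 ± 30° for anti. Drop any restraints enforcing the unpaired model and use only state-specific NOEs at the mismatch. Bond the anti imino to the syn O6 and the anti amino to the syn N7, leaving the syn imino exposed. Let the syn residue's alpha and gamma go trans.

If the tests fail, consider exchange with an open state and fit the NOEs as ensemble averages.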